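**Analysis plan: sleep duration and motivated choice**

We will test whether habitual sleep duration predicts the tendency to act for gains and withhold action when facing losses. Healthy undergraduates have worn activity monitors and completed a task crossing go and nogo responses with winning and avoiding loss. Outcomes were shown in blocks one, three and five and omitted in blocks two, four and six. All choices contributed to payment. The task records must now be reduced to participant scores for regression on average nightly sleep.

**Scoring.** Each participant will receive separate feedback and no-feedback scores. From accuracy in each condition and block, we will derive Pavlovian bias as (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win).

**Rationale.** We anticipate a score roughly 40% higher without feedback, because responding tends to diminish primarily for loss cues. This can accompany better overall performance. A pooled score would confuse sleep's association with ordinary bias and its association with the reaction to missing outcomes. The anticipated increase is provisional, so we will first test it in our sample.

**Task model.** A mixed model will predict accuracy from action, valence, block type, centered block number and all their interactions. Nogo, avoid and no-feedback will take the value +0.5, and the other levels −0.5. A positive action × valence × block type estimate will support the prediction. Its participant random slope will be retained where estimable. Because no-feedback blocks occur later, we will estimate the trend over blocks without presuming that bias declines.

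**Description.** Before interpreting any difference, we will tabulate changes in all four conditions, overall accuracy and go minus nogo accuracy. This will distinguish deterioration in conflict conditions from improvement in compatible ones.

**Sensitivity.** A logistic model of individual trials will assess dependence on the percentage scale. Contrasts between each no-feedback block and the adjoining feedback blocks will probe nonlinear learning.

**Sleep analysis.** The feedback score will be the primary outcome regressed on sleep. The no-feedback score and the difference between scores will be secondary outcomes.

**Interpretation.** Omitted outcomes may lower perceived control, or may encourage caution while go-to-win remains near ceiling. We will compare learning models with block-specific go bias, block-specific Pavlovian weight, or both. We will not attribute a sleep association to perceived control without a follow-up that measures or manipulates it.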